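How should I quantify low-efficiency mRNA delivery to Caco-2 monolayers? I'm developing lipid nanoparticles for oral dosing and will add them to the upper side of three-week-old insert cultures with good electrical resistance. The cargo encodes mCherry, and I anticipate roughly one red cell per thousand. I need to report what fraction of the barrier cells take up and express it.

Image some intact inserts before trusting a bulk count. At that frequency, a few cells perched on the monolayer could supply your whole signal. Positives do occur on top of sealed tonsil cultures exposed to B cells carrying Epstein-Barr virus. For nanoparticles on Caco-2, it is a possibility to test.

Counterstain nuclei and ZO-1, and run confocal stacks from the filter to clear of the highest cell. Identify the sheet with mCherry hidden, then view every red cell in both XZ and YZ. Those joined into the junctional belt are integrated, and you divide their number by all integrated cells. Record separately those above the belt with monolayer beneath, and those you cannot place.

If red cells are on top, examine untreated inserts, earlier times and apical rinses before rejecting them, since epithelia can expel cells and stay sealed. Count them as delivery to the barrier if the signal starts within the sheet and later moves out. If the red cells are integrated, use flow cytometry for routine measurement of the cells still attached.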